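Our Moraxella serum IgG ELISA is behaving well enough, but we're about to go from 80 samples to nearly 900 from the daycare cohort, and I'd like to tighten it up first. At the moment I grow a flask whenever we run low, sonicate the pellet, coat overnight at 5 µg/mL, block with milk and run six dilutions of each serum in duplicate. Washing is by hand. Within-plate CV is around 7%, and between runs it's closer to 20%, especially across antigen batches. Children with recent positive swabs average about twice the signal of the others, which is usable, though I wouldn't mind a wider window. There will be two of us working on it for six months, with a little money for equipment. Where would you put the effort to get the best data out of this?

Put most of the effort into making one antigen lot for the whole study, since batch changes are your clearest source of variation. At 5 µg/mL and 100 µL per well, you need about 50 µg per plate, so 20 mg covers even your present layout with plenty of repeats. Grow several flasks from one frozen stock, harvest at the same OD, pool the sonicates and store single-use aliquots at −80°C.

Before making that lot, spend two weeks on the window. Moraxella in rich broth underexpresses some antigens that children encounter during carriage, including its transferrin and lactoferrin receptors. Compare your current preparation with an iron-restricted culture (try about 30 µM desferrioxamine), a static biofilm and an outer membrane preparation, using 10 to 15 sera from each swab group. Switch only if the groups overlap clearly less. Many swab-negative children will have carried Moraxella before, so twofold may be close to the real difference.

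Next, make a large reference serum pool and run a seven-point curve on every plate, with blanks and separate high and low controls. Report units from a four-parameter fit, and repeat plates whose controls drift more than 20% from their established values. Once you've confirmed that sera dilute parallel to the standard, drop to two dilutions in duplicate. That takes you from well over 100 plates to about 50, and a between-run CV of 10 to 15% is realistic.

Spend the equipment money on a plate washer if it stretches that far, mainly to reduce differences between the two of you. Otherwise, buy an electronic multichannel, as your 7% CV suggests that hand washing is fine. Buy single lots of plates, conjugate and substrate, and fix the incubation times and temperature.

Before starting, both run the same 20 sera on three days to check agreement. Keep each child's samples together, mix swab groups across plates, and rerun the original 80 on the new lot if they will be in the same analysis.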